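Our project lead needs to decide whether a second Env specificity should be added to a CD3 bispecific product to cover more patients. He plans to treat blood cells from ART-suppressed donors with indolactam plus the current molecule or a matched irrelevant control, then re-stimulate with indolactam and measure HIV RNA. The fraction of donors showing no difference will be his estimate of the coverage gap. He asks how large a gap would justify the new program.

Before choosing a threshold, he needs to know which donors could have shown a benefit. Indolactam pretreatment by itself reduces re-stimulated RNA in something like one donor in two, and in those donors Env bispecifics give no detectable further reduction. Real activity might be concealed there, or there might be little to find. Counting them all as coverage failures could fund a molecule for the wrong problem.

He should add vehicle and indolactam-only cultures for each donor and re-stimulate all four arms alike. The added pair shows whose baseline fell, which the bispecific pair cannot do. He should then specify the reduction he expects and check whether each donor's control has the level and precision to reveal it.

With an adequate control, even a lowered one, the comparison counts as the molecule's added effect on inducible RNA under this regimen. Without one, a null is inconclusive and worth retrying with more cells. We will tabulate all donors by baseline response and investigate only the interpretable nulls as possible coverage gaps before funding the program.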